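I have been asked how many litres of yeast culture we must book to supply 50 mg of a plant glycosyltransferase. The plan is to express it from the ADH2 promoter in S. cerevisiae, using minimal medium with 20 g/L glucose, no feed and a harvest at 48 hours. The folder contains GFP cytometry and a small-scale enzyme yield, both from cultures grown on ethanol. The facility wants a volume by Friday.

I cannot scale from that yield. Our cells will reach ethanol only after exhausting glucose, and ADH2 expression can then be about a thirtieth of its level in ethanol-grown cells. My booking could be far too small.

I need to settle the promoter first. SSA1 peaks at around two days and HXT7 at around one, so SSA1 leads, although its support is thin and comes from reporters.

I will integrate GFP fusions of both, plus ADH2 and TEF1, at one locus with one terminator. In buffered production medium, I will follow glucose, ethanol and fluorescence from early growth to harvest, sampling every four hours near the shift. For 5,000 to 10,000 fresh cells, I will calculate N = FL / sqrt(FSC × SSC) from mean fluorescence and scatter, then 100 × (N / Nref − 1) against a parallel GFP-free strain.

The two promoters that best combine early silence with late strength will get the real gene. After checking growth, I will divide 50 mg by the better purified yield per litre. Friday's booking should cover only this pilot.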